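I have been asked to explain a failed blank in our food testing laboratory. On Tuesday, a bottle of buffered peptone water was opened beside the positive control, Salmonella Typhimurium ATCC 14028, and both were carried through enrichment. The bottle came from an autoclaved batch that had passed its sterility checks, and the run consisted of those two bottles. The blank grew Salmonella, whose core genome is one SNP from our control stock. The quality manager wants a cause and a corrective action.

My first reading is carryover from the positive control. Is there any reason to doubt it?

There would be if this had grown from a stool, a lettuce or river water. Descendants of ATCC 14028 occur outside laboratories, sometimes with core genomes identical to the stocks, so such a sample could have arrived already carrying the organism. I would then need handling records, accessory genes and exposure information before blaming the bench.

But this bottle held sterile medium, and the run included no outside material. Nothing came from a patient, a farm or a river. The matching strain was open next to it, and one SNP is ordinary variation for a stock. The usual reading holds.

I will record cross-contamination from the positive control and invalidate the run. We will disinfect the bench and pipettes, discard the opened reagents and review the transfers with the analyst. Then we will repeat the run with a fresh blank, handling the positive control last and separately.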